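Dear colleague,

A cardiac biologist would naturally assume that fibroblasts lacking an activation reporter's glow are resting. Yet soon after a heart attack in mice, most cells containing the activation protein αSMA are still dark, probably because the reporter lags. The supposedly resting fraction is full of activated cells.

Someone electroporating mast cells might likewise treat the whole well as modified. But cells that miss the plasmid keep secreting normally, and can mask the introduced gene's effect. In both cases, a tool's partial reach is mistaken for the whole, and a real difference shrinks.

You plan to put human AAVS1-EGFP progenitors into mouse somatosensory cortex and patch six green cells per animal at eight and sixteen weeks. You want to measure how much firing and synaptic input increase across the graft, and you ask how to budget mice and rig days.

Your budget assumes that green covers the graft equally at both ages. Dark neurons would be your overlooked fibroblasts and, like the unmodified mast cells, could flatten your comparison. Waiting helps in the heart, but might hurt you.

Reporters can be silenced as grafted progenitors become neurons, even at AAVS1. You may therefore miss mature, connected cells, by an amount that the sparse evidence cannot tell us, and extra mice won't correct that. Schedule a pilot at each age. Pick out cells positive for STEM121 and MAP2 without viewing EGFP, then score their native brightness. If nearly all are visible, budget as usual. Otherwise, reserve rig days for dim and dark cells, with dye fills to confirm that they are human neurons.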